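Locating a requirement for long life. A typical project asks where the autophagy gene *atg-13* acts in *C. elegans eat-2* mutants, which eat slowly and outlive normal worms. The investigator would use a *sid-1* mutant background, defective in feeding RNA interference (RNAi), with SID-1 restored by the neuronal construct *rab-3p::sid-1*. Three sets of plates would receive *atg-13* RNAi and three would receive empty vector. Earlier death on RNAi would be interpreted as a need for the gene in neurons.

That interpretation goes beyond the experiment. The intestine of *eat-2; sid-1* animals carrying *rab-3p::sid-1* also responds to RNAi, and intestinal autophagy knockdown by itself removes roughly a tenth to a fifth of *eat-2* lifespan.

Validation uses *elt-2*, an intestinal gene needed for growth. Raise the experimental strain, its parent without the transgene and an RNAi-competent strain from hatching on *elt-2* RNAi and on empty vector. Normal growth of the competent strain calls for repeating with working RNAi. Stunting of the parent calls for a new background. Stunting of the experimental strain, with the parent unaffected, demonstrates gut knockdown.

A pass leaves weak or late leakage open. The first thing to try is silencing a fluorescent gut reporter at the assay ages, against the parent and with age-matched autofluorescence controls. Extra silencing indicates leakage. Because the parent also silences gut green fluorescent protein, equal readings are informative only when signal remains.

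Finally, test *atg-13* RNAi on survival in the parent and in an intestinal RNAi strain. Until the gut is excluded, assign the requirement to neurons, intestine or both.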